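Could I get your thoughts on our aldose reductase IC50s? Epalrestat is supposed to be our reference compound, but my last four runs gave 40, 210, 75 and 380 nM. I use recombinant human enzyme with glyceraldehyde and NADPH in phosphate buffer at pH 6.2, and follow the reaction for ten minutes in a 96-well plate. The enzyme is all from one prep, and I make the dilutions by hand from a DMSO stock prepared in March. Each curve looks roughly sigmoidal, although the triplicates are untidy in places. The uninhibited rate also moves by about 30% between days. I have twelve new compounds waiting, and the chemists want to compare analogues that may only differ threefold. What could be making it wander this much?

My first suspect is the epalrestat stock and its dilution, with unstable rates adding to the scatter. A 30% change in activity alone shouldn't shift an IC50 nearly tenfold.

Epalrestat isomerises in light, and an old DMSO stock can take up water and precipitate. Your values jump both ways, which suggests variable handling more than steady decay. Make a fresh stock and freeze single-use aliquots in the dark. Dilute serially in DMSO with fresh tips, then transfer through an identical intermediate dilution so that you pipette at least 5 µL and every well ends at 1% DMSO or less.

Next, inspect the raw traces, since bubbles, poor mixing or curvature would explain untidy triplicates. Refitting only the early linear portion may rescue some runs. In future, preincubate enzyme, NADPH and inhibitor for ten minutes at a fixed temperature, start with glyceraldehyde using a multichannel, and subtract no-substrate blanks. Check the fits too, because poorly defined plateaus can move an IC50 severalfold.

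The drifting control rate points to reagents or temperature. NADPH decays at pH 6.2, so prepare it daily at about pH 8 and add it just before use. Use single-use aliquots of enzyme and glyceraldehyde. Also calculate your enzyme concentration, because if it approaches the IC50, you are partly titrating enzyme and need less of it or a Morrison fit.

To separate these, run three independent dilution series each from the old and fresh stocks on one plate, with a dozen uninhibited wells. A difference between stocks implicates the stock, disagreement among series implicates dilution, and control variation above 10% implicates dispensing or reading. If everything agrees, look at daily reagent preparation.

Hold the twelve compounds until epalrestat repeats within twofold over three days. Then test close analogues side by side in three independent runs, with epalrestat on every plate, and compare geometric means with confidence intervals. If some daily drift persists, compare potency ratios within each plate.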